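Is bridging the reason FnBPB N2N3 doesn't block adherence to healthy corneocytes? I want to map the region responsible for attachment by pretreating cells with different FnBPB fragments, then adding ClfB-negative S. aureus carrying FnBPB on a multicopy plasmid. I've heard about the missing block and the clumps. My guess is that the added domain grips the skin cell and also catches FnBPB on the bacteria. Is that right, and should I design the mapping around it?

Bridging is possible, but it hasn't been demonstrated, and clumps don't establish it. Partly inactive protein or loss during washing could also explain the missing block. Design around the failure itself: 6 µM FnBPB N2N3 doesn't detectably lower adherence of a strain like yours, even though FnBPB mediates that adherence. Crossing off every fragment that fails to inhibit could therefore eliminate the region you want.

Add ClfB N2N3, which shares the ligand loricrin and does inhibit, and ClfA N2N3 as a nonbinding control. Give quarter strips 100 µL of 6 µM protein for 40 minutes at room temperature, wash with 1 mL of PBS, and dry for five minutes. Follow with 100 µL of exponential-phase bacteria (OD600 1.0 in PBS) for one hour at 37 °C. Count blind against the same donor's untreated cells, include an adhesin-negative strain, and log clumps.

Inhibition by ClfB but not ClfA shows that attachment can be blocked, without locating the FnBPB region involved. Keep nonblocking fragments on your candidate list, and test those regions using deletion variants with comparable surface expression.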